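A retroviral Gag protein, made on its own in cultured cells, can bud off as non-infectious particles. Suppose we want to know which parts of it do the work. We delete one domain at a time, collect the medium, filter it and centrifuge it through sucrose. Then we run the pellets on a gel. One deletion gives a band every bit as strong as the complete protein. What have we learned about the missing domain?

We have learned that Gag can leave the cell in pelletable form without it. Filters and centrifuges sort by size and sedimentation, so membrane fragments bearing clumped Gag could end up just where particles do. That is the likely, though unproven, reason a mutant can give a handsome band and no recognizable particles. We have too little evidence to say how often this happens.

So before you call a domain dispensable, look. Fix the producing cells about two days after transfection and examine thin sections in the electron microscope. Include complete Gag and an empty vector, and repeat the transfection. Complete Gag should give dense spheres about a hundred nanometers across. If your mutant also gives round buds and free spheres, your claim has support. If it gives only long, dark stretches of membrane, check the pellet under the microscope too.

Should that also lack particles, your conclusion reverses. The domain is needed for recognizable particles under these conditions, whether because it makes contacts or because the protein misfolds without it.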